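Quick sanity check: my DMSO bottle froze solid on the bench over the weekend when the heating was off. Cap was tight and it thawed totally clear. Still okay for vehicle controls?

Yes, it's fine to use. DMSO freezes at about 18.5°C, so it often goes solid in a cool lab, and freezing and thawing don't harm it. With the cap tight, it won't have picked up any meaningful amount of water. Freezing that readily is actually a good sign, because absorbed water lowers the freezing point.

Make sure it has thawed completely, give it a swirl, and use it at the same final concentration as in your treated samples. If it happens again, leave it somewhere warm or stand it in lukewarm water, and dry the outside before opening.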